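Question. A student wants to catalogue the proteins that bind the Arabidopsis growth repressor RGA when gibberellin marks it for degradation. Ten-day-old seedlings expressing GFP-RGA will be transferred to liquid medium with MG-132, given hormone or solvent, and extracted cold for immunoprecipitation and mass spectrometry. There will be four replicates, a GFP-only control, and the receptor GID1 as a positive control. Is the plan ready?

Model answer. Every seedling is exposed to a compound intended to assist the measurement, yet the catalogue will be read as natural. Such aids can alter living cells while familiar checks still pass. Probes for the lipid PI3P, for example, disperse a recycling compartment although its usual cargo is released on schedule.

Here the aid is MG-132 and the comforting check is GID1. Any partner weakened by the drug could be left off the list unnoticed. This is only a suspicion for RGA, but there is a thinly documented precedent in human cells: MG-132 preserves HMG CoA reductase and raises bound Insig-1, yet lowers bound UBIAD1.

The student should first follow RGA and GID1 binding over time without inhibitor, then harvest early, when binding is evident and bait remains. Extra seedlings can offset some loss. Ideally, hormone and solvent should each be run with and without MG-132; if only two arms are affordable, both should omit it. Any candidate absent only from inhibited samples needs a side-by-side retest before rejection.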